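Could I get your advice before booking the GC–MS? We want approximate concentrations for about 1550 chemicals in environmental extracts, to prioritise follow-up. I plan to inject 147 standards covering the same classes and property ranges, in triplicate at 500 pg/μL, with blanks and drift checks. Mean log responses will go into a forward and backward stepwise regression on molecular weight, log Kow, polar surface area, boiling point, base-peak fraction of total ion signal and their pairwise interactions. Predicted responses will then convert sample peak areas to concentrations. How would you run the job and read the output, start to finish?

Your predictions depend on how well the standards represent both the other chemicals and the real extracts. Stepwise selection can fit noise, but you have only 15 candidate terms for 147 chemicals spanning the right ranges. I would expect errors on new compounds to be roughly 10–20% larger on the log scale than the fit suggests, which is unlikely to spoil prioritisation.

The other difference is matrix. Extracts can shield active inlet sites and raise responses relative to clean standards, especially for polar compounds, and this will not cancel. It would need to be severalfold to upset broad priorities, which is unlikely for most well-behaved analytes in reasonably clean extracts. A few spiked extracts will size it.

I would book the instrument. Tune it, fix the injection and full-scan conditions, and run standards and randomised extracts close together, with your blanks and drift checks interspersed. Include a short dilution series for a representative subset. Confirm identities by retention and spectrum, and integrate base-peak areas consistently throughout. Fit the mean log responses, then cross-validate by holding out whole chemicals and repeating the selection within each fold. Back-transform the predictions and calculate concentration as 500 pg/μL multiplied by the blank-corrected sample area divided by the predicted area at that level.

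Report these as extract concentrations with the cross-validated fold error, which I would roughly expect to be two- to threefold. Flag weak, saturated or out-of-range results, treat close rankings as ties, and confirm your top candidates with authentic standards.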